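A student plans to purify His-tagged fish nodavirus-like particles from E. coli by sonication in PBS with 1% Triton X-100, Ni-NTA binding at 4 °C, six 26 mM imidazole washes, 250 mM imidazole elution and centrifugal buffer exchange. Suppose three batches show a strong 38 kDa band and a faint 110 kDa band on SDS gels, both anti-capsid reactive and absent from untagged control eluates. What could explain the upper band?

Three 38 kDa subunits total 114 kDa, comfortably matching 110 kDa on a gel, whereas a dimer would run near 76 kDa and a tetramer near 152 kDa. Nodavirus capsids contain closely associated trimers, and survival of only a few percent through sample preparation would give a faint band.

A host contaminant is possible in principle, but it would have to cross-react with the antibody and appear only alongside tagged capsid in all three batches. That is unlikely.

Purification might also disassemble the particles. However, 250 mM imidazole competes for nickel and is a weak disruptor of protein contacts, while cold washes and nonionic detergent are mild compared with heating in SDS. Extensive breakage is therefore unlikely, and it would not change the band assignment, because a 180-subunit particle of roughly 7 MDa is dismantled for the gel anyway.

The upper band is most likely a capsid protein trimer, either incompletely dissociated by SDS or held by disulfides. Stronger heating with fresh reducing agent should shift it towards 38 kDa. It does not itself demonstrate intact particles, which would require electron microscopy or size-exclusion chromatography.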